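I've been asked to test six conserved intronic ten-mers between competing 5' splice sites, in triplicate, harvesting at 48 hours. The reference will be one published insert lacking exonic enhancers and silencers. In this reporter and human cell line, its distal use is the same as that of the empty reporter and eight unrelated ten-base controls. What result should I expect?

Having only one comparator makes me pause, since whatever it does by itself gets deducted from every candidate. Published neutral inserts sometimes carry an intronic element that suppresses the intron-proximal site, and then equally good suppressors appear to do nothing.

For that to happen, though, my reference would have to sit away from the true baseline. It agrees with the untouched reporter and with a whole set of unrelated sequences, in the very construct and cells I'll use. That is what a panel of controls would be there to establish.

So I'll use the one insert as planned, calculate distal / (distal + proximal), and compare each candidate with it. I expect most to raise distal use, as conserved intronic elements usually do in this position. Any that matches the reference I'll report as having no detectable effect in this reporter.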